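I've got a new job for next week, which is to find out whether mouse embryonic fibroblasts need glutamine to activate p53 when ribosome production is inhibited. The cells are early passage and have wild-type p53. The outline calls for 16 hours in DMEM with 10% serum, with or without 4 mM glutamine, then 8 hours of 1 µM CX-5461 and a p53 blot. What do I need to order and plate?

What would a flat p53 band tell me? By itself, it would tell me very little. In some cancer cells deprived of glutamine, 1 µM doesn't even lower pre-rRNA, and the p53 pathway looks broken when it isn't. I don't know whether fibroblasts behave that way, so I need to see what the drug does in my starved dishes.

That means ordering mouse primers for the 5′ external transcribed spacer and plating matched wells for RT-qPCR. I'll compare pre-rRNA and p53 with vehicle within each medium, and include an MDM2 inhibitor as my positive control.

If 1 µM moves both, I'll stay there. If it moves neither, 10 µM is the first thing to try, so I may as well plate those wells now. Should only pre-rRNA drop, I'll look at translation and my positive control. Should only p53 climb, I'll blot γH2AX for DNA damage. No response at either dose sends me to the stock and to nascent RNA labelling.

I'll book the qPCR machine and set up vehicle, 1 and 10 µM in both media.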